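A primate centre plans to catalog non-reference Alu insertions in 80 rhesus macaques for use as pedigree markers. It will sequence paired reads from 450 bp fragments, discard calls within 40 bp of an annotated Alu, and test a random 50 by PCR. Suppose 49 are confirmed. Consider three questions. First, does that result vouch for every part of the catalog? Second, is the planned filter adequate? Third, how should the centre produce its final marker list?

Answer 1. No. It supports a low overall error rate, but a random sample easily misses a small, bad class. In humans, Alu candidates near 7SL RNA annotations are often false, a finding based on PCR of gene-interrupting calls without a matched comparison. Macaques are untested, but they also carry Alu and 7SL sequences, so assume the same problem.

Answer 2. No. RepeatMasker lists 7SL as srpRNA, so an Alu filter leaves it uncovered. Also, human read pairs flanking reference Alus mimic insertion support, as seen by viewing alignments rather than counting errors. The pad for pairs should span a whole fragment. Only long split reads, which cross the junction itself, would go unpadded.

Answer 3. Start by masking 450 bp around reference Alus and excluding candidates within 200 bp of 7SL. Because the species differs, plot unmasked candidate density against distance to each annotation. Expect any excess to sit close in. PCR a few calls from any excess extending past the masks, widen to that distance if they are false, and choose markers from what remains.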